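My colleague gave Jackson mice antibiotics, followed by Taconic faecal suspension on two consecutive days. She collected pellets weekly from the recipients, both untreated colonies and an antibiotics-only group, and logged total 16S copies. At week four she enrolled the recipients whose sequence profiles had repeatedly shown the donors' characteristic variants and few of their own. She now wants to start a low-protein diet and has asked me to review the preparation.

Rejecting these mice because they were gavaged would waste a sound cohort. Trouble arises when treatment starts within days, since gavage takes about a week to achieve what housing with a Taconic donor does in roughly one day. It also arises when total load, which rebounds unaided, is treated as proof, or when a transfer direction goes unpiloted. Gavage can fail one way, and shared housing is no assured remedy. Here, enrolment rested on composition at week four, which settles both timing and engraftment. She should start the diet as planned.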